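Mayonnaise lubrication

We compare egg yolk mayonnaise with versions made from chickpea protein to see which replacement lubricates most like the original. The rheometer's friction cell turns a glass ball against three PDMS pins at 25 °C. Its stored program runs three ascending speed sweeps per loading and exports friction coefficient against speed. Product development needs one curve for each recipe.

1. Load fresh mayonnaise for every replicate, rest it for a fixed time, and do no running-in with it present. Sliding appears to merge droplets into a lasting oil film that lowers friction.
2. Build each recipe's curve by averaging only the first sweeps at each speed, with the standard deviation across loadings. Recipes break down unequally, so including later sweeps can make a poor match look close.
3. Inspect individual first sweeps before smoothing. A local dip may mark coalescence, and points beyond it may describe altered mayonnaise.
4. Average sweeps two and three separately to assess shear stability. For each loading, calculate (μ₁ − μ₃)/μ₁ from the low-speed friction peaks of sweeps one and three. A small fall, unchanged peak width and no dip suggest stability.
5. Compare first sweeps at the peak and at preselected speeds within 2–200 mm/s, because gaps may narrow at these proposed eating speeds.
6. Check the cause, since the evidence is indirect and mainly from model cheese spreads. Examine droplets microscopically before and after sliding, and run a stable Newtonian oil on fresh pins. If it drifts similarly, condition and clean the pins before loading.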